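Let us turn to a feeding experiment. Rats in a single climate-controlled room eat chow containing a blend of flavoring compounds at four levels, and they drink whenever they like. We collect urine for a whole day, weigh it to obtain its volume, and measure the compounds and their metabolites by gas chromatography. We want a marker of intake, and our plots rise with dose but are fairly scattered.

You will be tempted to blame dilution and multiply by volume. That could worsen most of these plots. Shared conditions and daylong sampling probably leave little dilution to remove, and volume carries collection error. Even water-soluble metabolites may pick up only a few hundredths of R², or slip backward, because animals still absorb and metabolize differently.

The evidence here is slim, so check. For each compound, regress both concentration and concentration times volume on dose. Bootstrap the R² difference, resampling animals within groups. Without a convincing improvement, stay with concentration.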